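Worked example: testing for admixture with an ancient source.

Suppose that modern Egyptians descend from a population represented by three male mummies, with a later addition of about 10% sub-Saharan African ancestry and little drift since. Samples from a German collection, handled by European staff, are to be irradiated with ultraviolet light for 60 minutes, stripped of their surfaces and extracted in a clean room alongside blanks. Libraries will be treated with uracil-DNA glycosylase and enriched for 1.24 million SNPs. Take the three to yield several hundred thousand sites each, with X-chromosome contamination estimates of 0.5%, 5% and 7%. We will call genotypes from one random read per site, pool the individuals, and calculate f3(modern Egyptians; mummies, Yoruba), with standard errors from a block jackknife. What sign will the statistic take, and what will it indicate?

Under your model, modern Egyptian allele frequencies lie between those of the two sources, so f3 is about −0.1 × 0.9 × f2(mummies, Yoruba), plus a small positive term for later drift.

Handling could pull the mummies towards Europeans, since ultraviolet light and stripping miss DNA that has penetrated the sample. With similar coverage, though, your pool is only about 4% contaminated. Europeans are much closer to these mummies than Yoruba are, so this moves the source slightly, and mostly sideways to the contrast being tested. Erasing the signal would take something like 10% African contamination, which neither your estimates nor the handling history suggests.

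The treatments also act on the ancient DNA itself. Ultraviolet damage is superficial and mostly removed with the surface, while the glycosylase cuts damaged molecules and leaves deaminated methylcytosines behind. These errors, like single-read sampling noise, occur only in the mummies, which enter f3 linearly, so they should add noise and little bias.

Expect a negative f3, very probably with Z well below −3. It indicates that modern Egyptians are admixed between populations related to the mummies and to Yoruba, although it does not by itself date the mixture or identify the exact sources.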